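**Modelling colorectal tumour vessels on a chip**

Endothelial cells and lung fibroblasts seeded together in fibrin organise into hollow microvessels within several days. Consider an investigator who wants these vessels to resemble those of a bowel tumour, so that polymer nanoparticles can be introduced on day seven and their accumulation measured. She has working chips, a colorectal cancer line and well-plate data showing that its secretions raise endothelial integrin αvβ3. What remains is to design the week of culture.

Tumour-conditioned medium should make up about one-third of the feed, with the final choice governed by perfusion in the chip. The intuitive equal mixture is too strong. At half or more, vessels sprout and widen into extreme forms that perfuse erratically, and at two-thirds the culture often separates from the chamber walls. Marker expression goes on rising at these doses, so optimisation in plates points towards unusable conditions.

The procedure has five stages.

1. Culture about one million tumour cells in 20 mL of medium for five days, and remove the debris.
2. Give newly seeded chips complete endothelial medium for 24 hours. Then leave out supplemental VEGF and FGF in every group, because the one-third dose is established on this schedule.
3. From 48 hours, combine each 1 mL of conditioned medium with 2 mL of fresh medium carrying the remaining supplements at 1.5 times their usual concentration.
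4. Each day, reverse the flow and reset the reservoir height difference to about 10 mm, aiming for interstitial speeds of a few micrometres per second. Renew millilitre-scale reservoirs every 48 hours. Much smaller ones may need daily renewal.
5. At about 168 hours, verify that 70 kDa dextran crosses the network before introducing particles.

Successful networks are tortuous and bulbous, with vessels roughly half as wide again as unconditioned ones and slightly greater coverage. Length and junction density may be unchanged. Some fragmentation near day five is normal, whereas gel detachment or failed dextran passage calls for a lower dose.

The dose limit has only qualitative support from a single cell line. Each new preparation therefore needs a pilot at and below one-third, with matched cell-free medium to account for serum and base medium. Some laboratories obtain perfusable unconditioned networks without removing growth factors, so compare withdrawal with continued supplementation too, both with and without conditioning, especially if controls perfuse poorly.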